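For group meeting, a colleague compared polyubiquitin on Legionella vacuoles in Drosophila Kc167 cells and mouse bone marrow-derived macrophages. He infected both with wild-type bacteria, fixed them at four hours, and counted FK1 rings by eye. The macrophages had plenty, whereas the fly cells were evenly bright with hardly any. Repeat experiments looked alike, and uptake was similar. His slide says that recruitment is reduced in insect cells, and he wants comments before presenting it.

The slide should say, for now, that recruitment could not be reliably assessed in intact Kc167 cells. FK1 stains cytosolic polyubiquitin too, so a coated vacuole may be invisible in a bright cell. Repetition reproduces that bias, and equal uptake cannot exclude it.

He should not assume masking either. In Kc167 it is unconfirmed, and labs get conflicting results in human U937 cells. Intact U937 cells and mouse macrophages usually score well, at roughly 55–80% positive. He can check his own system as follows.

1. Begin with intact cells, infecting each host with wild-type bacteria and, separately, a translocation-defective dotA mutant. If these controls separate clearly, intact scoring is enough.

2. Image both hosts at identical, unsaturated settings. Calculate contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation. Ask whether the extra brightness of a macrophage ring would show against fly cytosol. Secondary-only slides cannot reveal this background.

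3. If cytosol obscures the wild-type control, break the cells gently in cold, isotonic, detergent-free buffer containing protease inhibitors and N-ethylmaleimide to block deubiquitinases. Follow breakage under the microscope. Remove nuclei and unbroken cells at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain.

4. Treat both hosts alike. Find vacuoles without using the ubiquitin channel, and require a membrane marker to exclude bare bacteria. Count at least 100 per replicate, with the cutoff set from dotA vacuoles.

5. Verify that macrophages score similarly before and after isolation and that dotA remains negative. These checks, the buffer, and the contrast measure are general practice rather than a validated protocol.

6. Compare the preparations. If the gap closes, masking is likely. If it remains, examine membrane damage, timing, ubiquitination, and selective loss of fragile vacuoles.

Finding masking would neither prove equal recruitment nor supply a factor for correcting his original counts.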